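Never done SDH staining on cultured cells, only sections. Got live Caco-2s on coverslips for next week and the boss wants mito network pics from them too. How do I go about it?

Take the network pictures live first, then stain for SDH, since the reaction wrecks morphology and formazan obscures fluorescence. Use cells at 50 to 70% confluence, while they're still flat. Load the imaging coverslips with 100 nM MitoTracker Green for 30 minutes, wash, and take gentle confocal stacks at 37°C. If labelling is dim, suspect Caco-2 dye efflux and try 200 nM.

For SDH, use dye-free sister coverslips, as MitoTracker Green may lower the activity even after washing. Rinse in PBS, air-dry for 15 to 30 minutes and freeze-thaw once, unfixed, to let reagents in. Apply your usual section mix at 37°C, checking every ten minutes, as cells may take longer than tissue. Include a control with malonate replacing succinate, stop everything together in 4% formaldehyde, and use aqueous mountant.

If you need to match cells, use gridded coverslips and label with CellLight Mitochondria-GFP a day or two ahead instead, checking SDH staining against unlabelled cells. Try a spare first to set the timing.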